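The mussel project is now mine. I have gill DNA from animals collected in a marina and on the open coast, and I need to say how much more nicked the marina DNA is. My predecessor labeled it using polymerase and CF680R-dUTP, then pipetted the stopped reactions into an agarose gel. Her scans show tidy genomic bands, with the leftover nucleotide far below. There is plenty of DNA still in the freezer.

Tidy bands don't prove incorporation. CF680R-dUTP stocks can contain fluorescent impurities that run with genomic DNA, brightening both groups and pulling their ratio toward one. I'll treat her intensities as upper bounds, relabel the DNA, and put each stopped reaction through a P30 gel-filtration spin column before loading. To see how much background our stock contributes, I'll run full-dye controls lacking either DNA or polymerase, with and without the column. Once the cleaned controls are almost dark, I'll compare sites by background-subtracted signal per microgram of recovered DNA.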